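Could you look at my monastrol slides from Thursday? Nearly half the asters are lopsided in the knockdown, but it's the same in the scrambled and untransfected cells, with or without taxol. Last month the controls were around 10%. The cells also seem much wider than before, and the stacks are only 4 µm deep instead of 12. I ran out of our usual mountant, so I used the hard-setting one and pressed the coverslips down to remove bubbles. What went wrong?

You almost certainly squashed the cells. Wider cells and stacks a third of their usual depth point to compression, and a flattened monaster easily looks lopsided because its microtubules and chromosomes get pushed sideways. Seeing it in every condition, including untransfected cells, argues against the siRNA or taxol. The candidates, in order, are:

1. Pressing the coverslips probably did most of the damage. Next time, lower each one at an angle onto the drop, let it settle under its own weight and wick away the excess. Leave small bubbles alone.
2. Hard-setting mountant shrinks as it cures and flattens cells even without pressure. Go back to your usual one, or use 90% glycerol buffered with 20 mM Tris at pH 8 with 0.5% n-propyl gallate, and seal with nail varnish.
3. Weak fixation makes cells easier to crush, but only pursue this if your fixative or timing also changed. Fresh fixative should cure it.

To tell these apart, stain four coverslips of monastrol-treated control cells together. Image one unmounted in PBS, and mount the others in soft mountant, hard mountant without pressure, and hard mountant with pressure. After curing, compare cell height in XZ views and score about 50 asters each. I'd expect the first two to return to roughly 12 µm and 10% lopsided. If even the unmounted cells are flat, look at fixation and whether they dried during staining. If height recovers but the asymmetry stays, try fresh monastrol and an earlier passage.

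I wouldn't score Thursday's slides, since that background could hide a real knockdown effect. Soaking the coverslips off in PBS is possible, but the cells are unlikely to regain their shape, so repeat the experiment. Use about 8 µl of mountant per 12 mm coverslip, resting it on a thin spacer if you want insurance, and check the height of a few control cells before committing to a full imaging session.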